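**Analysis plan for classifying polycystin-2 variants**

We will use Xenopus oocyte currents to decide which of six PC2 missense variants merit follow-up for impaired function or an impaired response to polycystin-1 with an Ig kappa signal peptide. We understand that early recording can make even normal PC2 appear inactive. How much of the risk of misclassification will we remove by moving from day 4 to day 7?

**Expected benefit.** The change removes the false silence of our wild-type reference, which is undetectable on days 3–5 and measurable on day 7 in shaken oocytes. Without that reference, no loss of function can be scored. Waiting does not identify the current, so controls remain necessary.

**Groups.** Wild type and each variant will be injected at 90 ng, with and without polycystin-1, and shaken for seven days. Every batch will include water controls and wild type mixed 1:1 with dominant-negative D643K.

**Construct background.** We will not add F604P to accelerate the assay. Polycystin-1 decreases its inward current while approximately doubling wild type's, a difference likely due to the mutation, although the doses also differ.

**Calculation.** A batch qualifies when wild-type current exceeds same-age water controls and D643K suppresses it. We will subtract the water mean and express each variant relative to the matching wild-type group. Extension to unmodified polycystin-1 or native membranes would require checking.

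**Decision.** We will follow up variants with reduced day-7 current or reduced enhancement in qualifying batches.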